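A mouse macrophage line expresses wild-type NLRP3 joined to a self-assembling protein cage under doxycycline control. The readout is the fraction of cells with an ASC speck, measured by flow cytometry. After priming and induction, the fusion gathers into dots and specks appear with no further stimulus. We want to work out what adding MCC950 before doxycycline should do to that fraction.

Specks follow NLRP3 opening, and MCC950 prevents them by holding the NACHT domain closed. Inhibition therefore needs a closed conformation as well as an intact binding site. The cage clusters NLRP3 as it is made, probably loosening that conformation even with drug already present. Hence the speck fraction may stay near vehicle while NACHT still drives signaling. This mechanism is inferred from few constructs, so titrate CY-09 and oridonin alongside, and disable ATP binding with a Walker A mutation. Selective inhibition and an inactive mutant indicate NACHT dependence despite MCC950 resistance.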